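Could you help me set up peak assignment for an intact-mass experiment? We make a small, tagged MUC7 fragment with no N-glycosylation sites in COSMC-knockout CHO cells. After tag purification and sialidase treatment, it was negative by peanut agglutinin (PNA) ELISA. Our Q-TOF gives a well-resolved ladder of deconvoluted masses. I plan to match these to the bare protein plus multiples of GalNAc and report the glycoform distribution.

Give your mass table a galactose term before matching anything. Your cells lack a chaperone but keep the gene for core 1 synthase, so minor Gal-GalNAc may be present despite the ELISA. A GalNAc-only ladder would omit or mislabel it.

1. Calculate M = protein mass + 203.0794a + 365.1322b, where a counts Tn and b counts Hex1HexNAc1. Let a + b run up to the number of serines and threonines. For average masses, use 203.19 and 365.33.

2. Inspect each all-Tn peak for satellites in steps of about 162 Da. Residual core 1 turns up in some laboratories and not others, so this is the test for your material.

3. Confirm satellites on a digest, searching both glycans together and looking for m/z 366.140. Intact mass gives only composition, and locating the sugars takes electron-transfer fragmentation.

4. Report proportions as approximate, because glycoforms ionize differently.

Should the fragment have to contain no core 1, move production to cells lacking the synthase, C1GALT1, and measure it again.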